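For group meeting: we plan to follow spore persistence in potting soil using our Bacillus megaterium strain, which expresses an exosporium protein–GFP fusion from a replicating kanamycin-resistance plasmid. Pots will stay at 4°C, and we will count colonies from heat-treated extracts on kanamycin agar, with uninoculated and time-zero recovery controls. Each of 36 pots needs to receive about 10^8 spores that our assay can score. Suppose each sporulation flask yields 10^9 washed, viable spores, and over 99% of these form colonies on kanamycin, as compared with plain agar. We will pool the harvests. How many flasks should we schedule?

We need 36 times 10^8 spores, or 3.6 × 10^9 in total, and each flask gives us at least 9.9 × 10^8 that grow on kanamycin. That comes to a little over 3.6 flasks. Before rounding up, we should check whether a spore we can score on inoculation day will still be scorable when we dig it out.

The obvious worry is the plasmid, since the soil has no kanamycin to maintain it. But plasmids are lost mainly as cells divide, and whatever loss occurred during growth and sporulation is already included in our 99% figure. A dormant spore neither replicates nor partitions its DNA, so weeks without selection should leave that fraction alone. The burden of the GFP fusion likewise costs it nothing, and our counts do not depend on fluorescence lasting.

Could the spores germinate in the potting mix, multiply and sporulate again without the plasmid? In warm, rich soil we would take that seriously. At 4°C, however, B. megaterium should grow very slowly if at all, and completing a new round of sporulation is less likely still. Any spores that do germinate will become heat-sensitive and drop out of our counts, which is a real loss of spores and part of what we set out to measure.

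We also won't recover everything we add, because some spores will stick to peat and heating may shift plating efficiency. The time-zero controls measure that, while the uninoculated pots reveal resistant native spore-formers. Our target is the dose going in, so incomplete extraction doesn't raise it. Even in a kilogram of soil we would start at 10^5 per gram, comfortably countable.

That leaves handling. Four flasks give about 3.96 × 10^9 scorable spores, roughly 10% more than we need. The yield is quoted after washing, and pooling evens out differences between flasks, so that surplus should cover dispensing an approximate dose. We can be confident in the simple arithmetic and schedule four flasks.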